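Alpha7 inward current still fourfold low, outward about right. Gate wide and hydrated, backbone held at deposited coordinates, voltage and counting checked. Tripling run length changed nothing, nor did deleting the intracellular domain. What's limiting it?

My best bet is cation supply through the extracellular domain. Ions may enter through lateral portals between subunits, which your restraints could hold too narrow. Relaxation is slow, so run about 1 µs without backbone restraints or voltage, keeping agonist bound. Then restrain to two or more late, still-open snapshots and rerun both polarities, since outward current may overshoot. If the pore collapses, try relaxing with only its helices restrained.

Check existing trajectories for scarce side entry and a vestibule that loses cations during inward flow. The quickest direct test is a run with only the transmembrane domain, which should restore inward current.

If truncation helps but relaxing doesn't, check the protonation of vestibule and portal glutamates, and look for obstructing calcium or glycans. If neither helps, examine the charged ring at the outer pore mouth and try another open structure.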